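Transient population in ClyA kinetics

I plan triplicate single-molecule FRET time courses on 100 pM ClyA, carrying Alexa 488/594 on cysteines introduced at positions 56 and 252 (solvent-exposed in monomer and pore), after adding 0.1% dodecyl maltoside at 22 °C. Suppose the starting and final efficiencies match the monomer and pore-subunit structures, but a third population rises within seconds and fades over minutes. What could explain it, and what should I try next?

Let's follow one ClyA molecule. It meets micelles as soon as we add detergent, releases its hydrophobic tongue and starts rearranging its helices. Within seconds it occupies a new state, which it leaves over minutes to become a protomer. Could it have met another subunit? At 100 pM, even a generous association coefficient of roughly 10⁷ per molar per second means waiting about 1,000 seconds, so oligomers cannot explain the rise.

We might also wonder whether the cysteines and dyes create a trap. They would have to stabilise an otherwise scarce state substantially, yet both sites are exposed in both structures, and the molecule starts and finishes at the expected efficiencies. Modestly shifted rates are plausible, but an invented state is unlikely. A simple detergent effect on the dyes should persist, since the micelles remain.

We are most likely seeing a real conformational intermediate of individual subunits, possibly molten-globule-like. Its rise and fall do not tell us whether it is an obligatory step or a reversible detour. Next we should fit all three populations globally to on-pathway and off-pathway schemes, using rapid mixing to resolve the first seconds. An obligatory intermediate predicts a lag in protomer formation, whereas a detour lets protomer appear immediately.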